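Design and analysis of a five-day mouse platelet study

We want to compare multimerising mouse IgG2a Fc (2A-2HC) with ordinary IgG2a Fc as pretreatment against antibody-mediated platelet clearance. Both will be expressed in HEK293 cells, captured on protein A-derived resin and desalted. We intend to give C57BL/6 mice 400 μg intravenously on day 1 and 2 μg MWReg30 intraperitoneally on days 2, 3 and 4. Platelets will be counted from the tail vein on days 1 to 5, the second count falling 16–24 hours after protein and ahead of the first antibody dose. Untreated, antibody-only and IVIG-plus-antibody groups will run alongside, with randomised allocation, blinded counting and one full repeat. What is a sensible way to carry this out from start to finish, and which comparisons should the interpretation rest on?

Multimeric Fc engages Fcγ receptors avidly, so it could conceivably shift platelet counts by itself and blur the measurement of protection. Your day 2 count already addresses this, because it falls after protein but before MWReg30. It shows any shift present at that point and gives each mouse a pre-challenge baseline, so the design can go ahead as planned.

Express and purify both proteins in parallel, neutralise promptly after elution, and desalt into the same buffer. Confirm concentration and low endotoxin, and use size-exclusion chromatography and non-reducing SDS-PAGE to verify multimers in 2A-2HC and the expected dimer in ordinary Fc. Equal 400 μg doses then provide approximately equal amounts of Fc.

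Randomise age- and sex-matched mice across the five groups, mixing treatments within cages. Roughly six to eight per group is a reasonable starting point, adjusted for your counting variability. On day 1, count platelets and then give the Fc proteins, IVIG (typically 1–2 g/kg) or vehicle for the antibody-only group. On days 2 to 4, always bleed before injecting MWReg30, and take the final count on day 5. Keep samples small, anticoagulated and consistently timed, count them blind, and set bleeding-related humane endpoints beforehand.

Prespecify one primary outcome, such as mean platelet count over days 3 to 5. Analyse it with the mouse as the unit, adjusting for the day 1 count and treating the repeat as a block. Show the full time courses, including day 2, for both experiments.

Antibody-only versus untreated mice establishes that depletion worked, and IVIG versus antibody-only establishes that protection was detectable. Each Fc versus antibody-only then shows whether that protein protects. The main conclusion should rest on 2A-2HC versus ordinary Fc directly: higher counts with 2A-2HC on days 3 to 5, reproduced in the repeat, would show that the multimerising form protects better at equal dose.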